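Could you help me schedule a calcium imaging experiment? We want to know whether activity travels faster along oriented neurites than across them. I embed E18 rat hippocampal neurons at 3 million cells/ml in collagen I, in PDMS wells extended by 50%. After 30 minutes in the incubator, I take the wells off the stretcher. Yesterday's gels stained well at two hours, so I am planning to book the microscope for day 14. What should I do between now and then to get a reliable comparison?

Most people would keep feeding these gels and start optimizing the calcium indicator. However, you may have almost no network to record. Releasing a 50% stretch after collagen sets can kill most neurons by day 3, although they look viable at two hours. Being freshly dissociated and round does not protect them.

The evidence is qualitative, and stress transmitted through the solid gel is only the probable cause. Stain a spare gel on day 3 to see for yourself, but start replacements now.

1. Establish the release time first, since it matters more than the amount of stretch. Image labelled collagen under your casting conditions and choose the earliest release that aligns well once short fibrils appear. Expect about five minutes at room temperature. Three is usually too soon, and longer holds are not known to be safe.
2. Prepare wells about 0.35 mm deep in 1 mm PDMS. For adhesion, apply 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours, then rinse and dry.
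3. Extend them by 30–40%, as alignment levels off beyond about 30%. Leave some unstretched.
4. Add your cells at their current density in ice-cold, neutralized 2.5 mg/ml collagen.
5. Release at the calibrated time, while the mixture is partly liquid. Afterwards, give it 30 minutes at 37 °C and add medium.
6. At day 3 or later, run live/dead and metabolic assays on spare gels alongside the unstretched ones.
7. Score fibrils and neurites at several depths by mean cos(2θ), with θ measured from the perpendicular to the stretch. Random orientation gives zero and perfect alignment gives one. Buckles suggest late release, while random fibrils suggest early release.

Confirm the booking once survival and alignment both hold up. When you compare propagation speeds, remember that the direction along the neurites lies across the original stretch axis.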